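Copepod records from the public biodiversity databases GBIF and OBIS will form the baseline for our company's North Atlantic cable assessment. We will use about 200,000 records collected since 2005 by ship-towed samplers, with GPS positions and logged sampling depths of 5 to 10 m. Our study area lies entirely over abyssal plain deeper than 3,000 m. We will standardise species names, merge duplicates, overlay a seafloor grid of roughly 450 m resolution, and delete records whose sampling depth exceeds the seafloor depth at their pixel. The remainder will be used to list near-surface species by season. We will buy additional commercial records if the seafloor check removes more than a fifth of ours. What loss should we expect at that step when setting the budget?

A record will be deleted only if its logged depth is greater than the seafloor depth at its position. Your samples come from 5 to 10 m and the bottom lies below 3,000 m, so the two numbers would have to be wrong by at least 2,990 m between them before anything failed.

The grid gives one depth for a whole pixel, whereas each sample comes from a particular place within it. That matters beside coasts and steep banks, where one pixel can span land and deep water. Over an abyssal plain, the variation is tiny compared with your margin. Even where the grid is estimated from satellite gravity instead of soundings, errors of a few hundred metres would leave kilometres of clearance.

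Positions are similarly forgiving. GPS is accurate to metres, and although a towed sample may cover many kilometres while being logged as a single point, every point within your study area is still over deep water. A grossly wrong coordinate would either fall outside the area and never be selected, or fall inside it and pass. Tides, waves and differing vertical reference levels shift depths by metres, and confusing feet with metres changes them only about threefold, so none of these comes close.

Seafloor grids often store depth as negative elevation, while sampling depths are positive. Comparing them unconverted would reject essentially everything, however, which would be an obvious coding slip and no reason to buy data. Merging duplicates may noticeably reduce your total, because GBIF and OBIS share many datasets, but that happens earlier and does not count towards this loss.

You should budget for essentially zero loss at the seafloor check. Triggering the purchase would take about 40,000 failures out of 200,000, or a fifth of whatever remains after merging, and I am very confident that you will be nowhere near that. Go ahead as planned, with no allowance for commercial records on account of this step.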